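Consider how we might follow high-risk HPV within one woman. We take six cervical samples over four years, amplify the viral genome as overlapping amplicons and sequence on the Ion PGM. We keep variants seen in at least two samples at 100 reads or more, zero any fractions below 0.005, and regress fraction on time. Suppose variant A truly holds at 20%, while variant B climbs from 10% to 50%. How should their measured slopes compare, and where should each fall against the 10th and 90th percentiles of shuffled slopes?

We first ask whether uneven amplification could create or hide a trend, since depth will vary between samples. Each fraction is calculated from reads covering the same site in the same sample, so greater or lesser depth changes its precision without changing its expected value. Even at only 100 reads, the sampling error is roughly four percentage points for a 20% variant and five for a 50% variant. With six evenly spaced samples over four years, that gives a slope error of roughly 1 to 1.5 points per year. Very few starting templates would add scatter, but random PCR fluctuations have no preferred direction in time and are unlikely to mimic or erase a steady 40-point rise. Both variants also stay far above the 0.005 floor, so zeroing affects neither.

Shuffling the dates breaks the link between fraction and time, giving slopes centred on zero. For a steady climb like B's, the 10th and 90th percentiles of its shuffled slopes would be roughly minus and plus six points per year, and its true order is about the steepest possible. For A, the true order is just another arrangement of noise, so it would fall outside its own limits about one time in five by chance.

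We therefore expect A's slope to be near zero and usually between the 10th and 90th percentiles, and B's to be about +0.10 per year, clearly above the 90th.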